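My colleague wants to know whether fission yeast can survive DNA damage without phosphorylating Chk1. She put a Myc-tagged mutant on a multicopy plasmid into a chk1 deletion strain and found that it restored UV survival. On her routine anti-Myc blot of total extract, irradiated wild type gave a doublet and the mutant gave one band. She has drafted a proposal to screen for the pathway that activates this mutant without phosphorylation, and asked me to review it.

The screen should wait, because the blot does not establish that this mutant is unphosphorylated. Multicopy expression reduces the share of Chk1 that shifts, and a mutation may reduce it until the upper band disappears. The wild-type doublet proves only that a wild-type level can be seen. Weak phosphorylation can accompany full survival, so the rescue is itself a reason to doubt the assay's sensitivity.

I recommend this experiment first.

1. Prepare mutant, wild-type, S345A and empty-vector cultures. Leave half of each untreated, irradiate half on filters at 100 J/m², and return the cells to medium until wild-type phosphorylation is strong.
2. Bead-beat in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, plus orthovanadate and protease inhibitors. Remove debris at low speed.
3. Rotate 10 mg of protein in 500 µL with mouse anti-Myc, titrated to deplete Chk1, for an hour at 4°C. Continue for another hour with 50 µL of protein A beads.
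4. Wash three times in lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer.
5. Load 55 µL on each of two 8% gels. Blot one for fission yeast Chk1 phospho-S345 and the other with rabbit anti-Myc to assess recovery.

A reproducible UV-induced phospho-band of any strength would remove the premise of the screen. Its absence counts only if the mutant is recovered about as well as wild type, wild type responds, and S345A and vector give no phospho-signal. Poor recovery settles nothing.

Even a valid negative means only "no detectable S345 phosphorylation" and leaves other sites untested. Given the rescue, she should still question sensitivity. She should also retest survival with the allele integrated, since a mutant that works in many copies can fail as one.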